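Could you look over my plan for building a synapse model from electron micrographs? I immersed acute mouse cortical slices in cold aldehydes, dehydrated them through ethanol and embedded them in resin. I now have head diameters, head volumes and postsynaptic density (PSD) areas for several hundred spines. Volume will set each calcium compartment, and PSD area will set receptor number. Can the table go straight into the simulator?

First enlarge the heads alone: multiply diameters by 1.22 and volumes by 1.81, leaving PSDs as measured. Your processing can leave heads much smaller than high-pressure freezing would, while PSDs keep their size. Raw volumes would then exaggerate calcium concentration changes about 1.8-fold, and enlarging everything would add about 50% too many receptors.

These factors are provisional, and findings differ between labs. Check them by high-pressure freezing slices from the same animals and comparing heads and PSDs separately. Run your simulations with and without correction, too.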